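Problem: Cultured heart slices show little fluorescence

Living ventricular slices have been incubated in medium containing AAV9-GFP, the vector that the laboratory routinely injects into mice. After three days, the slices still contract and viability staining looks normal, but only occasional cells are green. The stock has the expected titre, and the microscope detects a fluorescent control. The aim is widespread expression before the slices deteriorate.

**Possible cause:** The capsid may suit the culture poorly. Success after injection does not predict success in a dish, and waiting longer uses up the life of the slice.

**Action:** Compare serotypes, including AAV6, before cutting thinner slices or adding more vector.

1. Obtain one reporter cassette in AAV6, AAV2 and AAV9.
2. Estimate cell number from a spare slice and dose equally. A reasonable pilot dose, borrowed from kidney cultures, is 100,000 vector genomes per cell. Leave some slices untreated.
3. At 72 hours, section the tissue and score labelled cells at the surface and centre against the untreated background.
4. Retest the best capsid with the intended cargo, checking viability and contraction.

**Rationale and limits:** AAV6 is the first choice for human renal epithelial cells and kidney organoids, where it can label broadly while the other two leave most cells dark, even in monolayers. It can also do well in heart slices, though support is modest. It does not lead everywhere, so screen afresh for each tissue and before returning to animals.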